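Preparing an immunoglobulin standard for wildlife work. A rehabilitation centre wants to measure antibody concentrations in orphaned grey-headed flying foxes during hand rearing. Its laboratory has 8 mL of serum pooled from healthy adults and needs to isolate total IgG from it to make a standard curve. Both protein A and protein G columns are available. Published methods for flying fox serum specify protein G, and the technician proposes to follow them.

The technician's choice is sound. A published resin preference can mislead when it is carried from serum to a recombinant antibody, since the recombinant has a single subclass that may behave differently from the polyclonal pool. Recombinant black flying fox IgG1, for example, can be purified on protein A despite the serum preference for protein G.

Here the starting material is serum and the desired product is total IgG. The published methods therefore address the same kind of sample and the same goal, and protein G is the better-supported resin. There is no construct whose Fc needs to be examined.

Clarify the serum, dilute it in neutral binding buffer and load it within the column's capacity. Wash until the absorbance at 280 nm returns to baseline. Elute at about pH 2.7, neutralise the fractions immediately and exchange them into PBS. Confirm heavy and light chains near 50 and 25 kDa on a reducing gel, then measure the protein concentration and store the standard in aliquots.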